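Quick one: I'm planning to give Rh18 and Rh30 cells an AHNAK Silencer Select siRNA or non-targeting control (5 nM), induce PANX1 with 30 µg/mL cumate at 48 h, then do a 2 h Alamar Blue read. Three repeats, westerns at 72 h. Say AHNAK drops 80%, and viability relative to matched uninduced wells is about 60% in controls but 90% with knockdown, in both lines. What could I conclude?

PANX1 induction lowers the signal by 40% in control cells and by 10% after knockdown, so about three quarters of the effect is lost. Because each value is relative to matched uninduced wells, a general effect of transfection or AHNAK depletion on growth largely cancels, provided the knockdown wells remain healthy and within the assay's linear range.

An unintended siRNA target is the main alternative, and using two lines does not exclude it because both receive the same sequence. However, ordinary off-target toxicity would not readily produce this pattern. The siRNA would have to suppress something needed specifically for the PANX1 response, strongly enough to remove most of it in both lines. With a chemically modified siRNA at 5 nM, a non-targeting control and 80% depletion of the intended protein, that is possible but less likely than an AHNAK effect.

Apparent rescue could also arise if knockdown weakened cumate induction. That would probably require a substantial fall in PANX1, which there is no particular reason to expect and which the 72-hour westerns can reveal.

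Assuming the Alamar Blue read is also at about 72 hours and PANX1 induction is comparable, the reasonable conclusion is that AHNAK contributes to, and is probably needed for most of, the PANX1-induced reduction in viability in both lines. A second, independent siRNA would secure the attribution. The readout measures total metabolic activity, so it does not distinguish less proliferation from more death or altered metabolism, and it does not establish direct binding between the proteins.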